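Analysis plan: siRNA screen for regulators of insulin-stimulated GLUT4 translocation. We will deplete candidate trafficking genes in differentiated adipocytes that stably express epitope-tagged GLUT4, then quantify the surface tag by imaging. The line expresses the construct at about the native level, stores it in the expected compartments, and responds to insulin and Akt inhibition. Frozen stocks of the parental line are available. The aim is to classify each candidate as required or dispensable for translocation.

The usual analysis would compare each knockdown with non-targeting wells and call unchanged genes dispensable. However, a reporter can pass all our checks and still miss most knockdown effects on endogenous GLUT4, so we will qualify it first.

We will deplete about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45, in reporter and parental adipocytes together, confirming comparable depletion. After 20 minutes with 0, 1 or 100 nM insulin, we will stain the surface tag in reporter cells, native surface GLUT4 in parental cells, and surface transferrin receptor (TfR) in both.

For each line, cargo and dose, response = knockdown signal / non-targeting signal. Across genes, we will fit reporter-line response = intercept + slope × parental response.

Acceptance requires a GLUT4 slope near one, with scatter consistent with replicate noise. If GLUT4 is flat while TfR is near one, we will screen in parental cells. If both are flat, we will investigate transfection and noise. Important negatives will be retested on endogenous GLUT4 in parental cells before any gene is called dispensable.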